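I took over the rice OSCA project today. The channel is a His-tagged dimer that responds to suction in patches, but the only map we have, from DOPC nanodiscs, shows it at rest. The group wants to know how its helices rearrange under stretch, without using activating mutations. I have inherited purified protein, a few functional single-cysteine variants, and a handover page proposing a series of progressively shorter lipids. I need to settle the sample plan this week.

The proposed series assumes that a lipid forming thin liposomes will also favor a stretched conformation in a disc. I cannot count on that. E. coli MscL remains closed in DMPC or DOPC discs and becomes flatter and wider in DSPC, the lipid I would have rejected as too thick. Perhaps those discs capture too little lipid, which then spreads under tension. The cause is unsettled, and transfer to OSCA is a guess that I must check.

So DSPC goes first, alongside a DOPC control with an identical scaffold. I will dissolve the lipids in buffer containing 20 mM cholate and 0.05% DDM. The starting molar ratio is 1:1:80 for protein, untagged MSP1D1 and lipid, but I need room for several lipid rings. My broad dimer will probably require a bigger belt, with some risk of poorer assembly.

The mixture gets 40 minutes at room temperature, a night with adsorbent beads at 4 °C, and then nickel purification. I am deliberately staying far below DSPC's transition near 55 °C. Rescuing the yield with heat or extra lipid might undo the effect, though that is untested.

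Next I need to see the ensemble. I will spin-label a tolerated cysteine on a helix expected to move and record DEER. With the measured distribution P and simulated closed distribution Q each summing to one, I will compute overlap as Σ√(PQ) and earth mover's distance as Σ|F_P − F_Q|Δr, using cumulative distributions F and bin width Δr. DSPC earns grids only if overlap falls and distance rises relative to DOPC across preparations.

I should then budget a large collection, sort without symmetry first, and look for flattening and pore widening. Side chains may stay unresolved. Increased hydrogen-deuterium exchange at the pore entrance would independently support expansion, though I still could not claim full opening.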